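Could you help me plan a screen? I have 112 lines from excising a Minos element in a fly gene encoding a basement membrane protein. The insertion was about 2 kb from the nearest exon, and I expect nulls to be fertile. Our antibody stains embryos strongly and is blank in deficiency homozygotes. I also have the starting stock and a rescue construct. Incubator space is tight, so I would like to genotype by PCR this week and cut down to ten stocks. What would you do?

Hold on to all 112 until you have stained them. A line can shed the whole element, retain every exon and give an ordinary band, yet make no detectable protein. Your cull would discard it, and fertility would give no warning. Little evidence exists on how common this is, so record band size and staining for each stock.

1. Process homozygous embryos from every line together with wild-type and deficiency embryos.
2. Using unsaturated images, subtract each image's background from the tissue's mean intensity to get S. Calculate (S_line − S_null)/(S_control − S_null), and retain lines repeatedly below the control range.
3. Free up space by discarding normal stainers with no other evidence of damage. Save a precise excision with normal protein and phenotype as your control.
4. Put candidates over the deficiency, compare them with heterozygous controls, and try rescuing those that fail to complement.
5. Read the complete locus, including introns, against your starting stock and control. Keep confirmed alleles even if only a tiny noncoding change appears, although it may not be the cause.

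Staining cannot separate nulls from strong hypomorphs, so back up your main findings with a second allele.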